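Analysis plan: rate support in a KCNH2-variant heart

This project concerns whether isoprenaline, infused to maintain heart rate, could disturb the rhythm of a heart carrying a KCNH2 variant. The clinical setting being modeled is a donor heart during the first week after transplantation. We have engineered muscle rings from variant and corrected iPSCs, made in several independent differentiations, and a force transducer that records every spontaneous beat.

We will apply isoprenaline directly to the existing rings. A bath agonist can mislead when the suspected trigger is sympathetic nerve firing, since KCNH2 variants can make the neurons themselves hyperactive. Transplantation, however, severs the heart's sympathetic supply, and it does not regrow within a week. The exposure of interest is a circulating drug, which bath application represents well.

Each ring will be equilibrated at constant temperature and calcium, recorded at baseline, and randomly assigned to rising isoprenaline concentrations or time-matched vehicle. Recording windows will have equal lengths and begin once the rate settles.

The primary outcome will be the change from baseline in the standard deviation of interbeat intervals. A mixed model will test whether the drug's effect relative to vehicle differs by genotype, with ring and differentiation as random effects. Secondary outcomes will be beating rate and premature contractions, scored blind to genotype. Rings that stop beating will be reported.

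Suspected afterdepolarizations will be checked with voltage recordings. Conclusions will concern the drug's direct action on denervated muscle.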